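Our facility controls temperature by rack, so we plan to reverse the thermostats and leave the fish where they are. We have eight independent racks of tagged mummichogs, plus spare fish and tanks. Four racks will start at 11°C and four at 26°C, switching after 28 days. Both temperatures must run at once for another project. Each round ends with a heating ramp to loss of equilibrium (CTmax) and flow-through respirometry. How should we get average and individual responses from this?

Give the racks that go from warm to cold more time. After four cold weeks, previously warm-acclimated and tested fish can still have CTmax about 1°C higher and reduced metabolism. Earlier cold has no evident counterpart. Your balanced design would therefore keep half the bias, understating CTmax plasticity and overstating metabolic plasticity.

1. Starting everyone cold would be best for comparing individuals. Since you cannot, allow six to eight weeks at 11°C after warmth, and about four for the opposite switch. These timings are reasoned rather than tested, so look for a plateau in spare fish with matching histories, using new individuals each time.
2. Hold some controls at constant temperatures to reveal time and retesting effects.
3. Do respirometry before the ramp, and minimize warm ramps ahead of cold measurements. Let some warm-first fish skip theirs. If they later resemble cold-first fish while tested rackmates do not, suspect heat hardening rather than slow acclimation.
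4. Fit `trait ~ temperature * order + log(mass) + sex + (1 | rack) + (1 | fish)`, using log metabolic rate. Leave out period, which is interchangeable with the interaction. Individual slopes require replicate measurements.
5. Estimate the order difference and its confidence interval at each temperature. If it appears only at 11°C, take the average temperature effect from round one.
6. Score each fish as warm minus cold CTmax and log2(warm/cold) mass-corrected metabolism. Compare fish within each order, and confirm that your conclusions hold in both.
7. Check the variance at each temperature, and model them separately if they differ. When cold values vary more, they dominate the score, and they are the ones exposed to carryover. Even independent readings give R² = Var(cold)/[Var(cold) + Var(warm)] between the change and the cold value, so that correlation alone cannot establish a trade-off.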